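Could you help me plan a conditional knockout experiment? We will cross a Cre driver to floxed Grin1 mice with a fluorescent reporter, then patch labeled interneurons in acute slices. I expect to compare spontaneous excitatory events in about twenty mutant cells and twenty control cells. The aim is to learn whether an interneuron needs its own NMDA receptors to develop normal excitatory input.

First find out how many labeled cells really lack NMDA current. With Htr3A-Cre, about half of labeled juvenile CA1 neurogliaform cells keep NMDA/AMPA ratios above 1 and only a quarter lose the synaptic current entirely, so pooling hides changes.

At your working age, test about 15 labeled mutant cells from several animals, plus age- and lineage-matched controls. Block inhibition, take peak AMPA current at −70 mV, then peak NMDA current at +50 mV in 5 μM DNQX with the same stimulus. Use the lowest control ratios to set a cutoff. If many mutant cells exceed it, classify every recorded cell and analyze these escapers separately, alongside reporter-negative and wild-type cells.

Is sorting certain to isolate the knockouts? No. Large AMPA currents can lower a ratio, and a cell above the cutoff may have partial loss. Check that the low group has small absolute NMDA currents and that your three control groups agree.

Pool only if nearly all labeled mutant cells lack NMDA current. Otherwise, sort them and schedule extra recordings.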